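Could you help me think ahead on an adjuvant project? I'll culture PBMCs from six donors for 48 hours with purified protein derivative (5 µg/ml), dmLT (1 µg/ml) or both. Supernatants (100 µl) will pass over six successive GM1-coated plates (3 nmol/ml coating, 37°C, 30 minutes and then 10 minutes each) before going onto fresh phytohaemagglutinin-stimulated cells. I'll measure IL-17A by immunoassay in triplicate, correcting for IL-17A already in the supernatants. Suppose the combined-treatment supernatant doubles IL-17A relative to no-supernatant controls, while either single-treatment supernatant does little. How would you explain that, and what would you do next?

dmLT binds GM1 tightly through its B pentamer, so successive GM1 plates strip it from a supernatant while leaving most cytokines and the PPD behind. Your 100 µl contains at most 100 ng of dmLT, roughly 1 pmol. A 100 µl coating would offer about 300 pmol of GM1 per well, and although only a fraction will adsorb and be accessible, six passes should give substantial depletion.

Carryover deserves a thought because dmLT can itself enhance IL-17A in phytohaemagglutinin-stimulated cells. However, the dmLT-only supernatant starts with the same dose and undergoes the same depletion, so if enough survived to double the response, that arm should rise too. The PPD-only arm likewise shows that transferred antigen does little by itself. Your correction deals with IL-17A carried across.

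The best explanation is therefore that PPD and dmLT together induce soluble factors that enhance IL-17A production by fresh cells. PPD supplies antigen-driven activation and some innate stimulation, while dmLT, probably through residual cAMP-raising activity, shifts monocytes towards supporting Th17 responses. IL-1β and IL-23 are the leading candidates, with IL-6 and prostaglandin E2 also plausible.

Next, I would measure these in all three depleted supernatants, then repeat the transfer with IL-1 receptor antagonist or anti-IL-1β, anti-IL-23p19, and both together. Include isotype controls and apply each blocker to cultures without supernatant, since the basal response may also depend on these cytokines. Compare the fold enhancement within each donor. If blockade removes it, add the recombinant cytokines at the measured concentrations to see whether they reproduce it, and deplete monocytes from the first culture to test whether they are the source.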